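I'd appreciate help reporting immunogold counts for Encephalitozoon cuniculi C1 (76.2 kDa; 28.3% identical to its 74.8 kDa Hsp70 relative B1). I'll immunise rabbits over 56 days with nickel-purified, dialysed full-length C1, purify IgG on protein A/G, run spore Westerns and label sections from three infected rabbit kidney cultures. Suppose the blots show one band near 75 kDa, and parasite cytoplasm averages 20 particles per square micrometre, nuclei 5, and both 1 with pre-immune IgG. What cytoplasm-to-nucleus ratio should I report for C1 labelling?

If the reported ratio proved wrong despite clean controls, the likeliest hidden cause would be antibody recognition of B1. Proteins of 76.2 and 74.8 kDa could merge into one band, protein A/G does not select for antigen specificity, and pre-immune IgG cannot reveal cross-reactivity induced by immunisation.

However, 28.3% identity is low for substantial cross-reaction. Most surface epitopes will differ, and many conserved residues are buried or involved in nucleotide binding. A few shared epitopes are possible, but they should attract a small part of a polyclonal response to full-length C1. As a rough illustration, if B1 supplied a tenth of the net cytoplasmic signal and none of the nuclear signal, the true ratio would be about 4.3. Erasing the enrichment would require it to supply nearly four-fifths, which is unlikely without a large excess of B1. Blotting against recombinant B1 would strengthen the attribution.

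Rabbits can also acquire E. cuniculi naturally, and infection after the pre-immune bleed would escape that control. It would, however, be expected to produce additional spore wall and polar tube bands, so the single band argues against it.

Subtracting background from each compartment gives (20 − 1)/(5 − 1) = 4.75. The result to report is about 4.8-fold higher C1 labelling density in cytoplasm than in nuclei, alongside the raw densities and the variation among the three cultures. This describes labelling per unit area, not the total amount of C1 in each compartment.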